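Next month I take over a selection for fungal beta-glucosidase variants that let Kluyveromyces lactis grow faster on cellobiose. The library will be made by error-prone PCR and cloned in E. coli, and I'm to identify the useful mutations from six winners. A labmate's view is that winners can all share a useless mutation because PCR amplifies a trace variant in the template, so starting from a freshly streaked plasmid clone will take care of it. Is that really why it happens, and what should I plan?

That explanation is only a possibility. A mutation can certainly be common before selection and so turn up in every winner, but enrichment of a minor template variant during PCR has not been shown. The variant might be more abundant in the template than it seems, or it might spread during cloning or growth in E. coli. Nobody has established whether a clonally purified template avoids the problem, so restreaking doesn't excuse me from checking my own library.

Fortunately, I don't need to know the route. Unselected clones reveal a dominant mutation whichever way it arrived, whereas sequencing the template doesn't give me the starting frequencies. Those frequencies matter a great deal. A neutral change at frequency f is in all six independent winners with probability f^6, which is about one half when f is 0.9.

My first job, then, is to freeze part of the very pool that goes onto cellobiose. I'll plate some on glucose and sequence about four colonies, taken at random.

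If they have the winners' common mutation, I'll call it probable background and turn to the changes that distinguish one winner from another. These could include passengers, so I'll begin with any different substitutions that fall in the same stretch of the enzyme and alter its chemistry in a similar way.

If they lack it, it stays in the running. With n clones, my chance of seeing it is 1 − (1 − f)^n, or just 59% for four clones at a frequency of 20%. I'd therefore read more clones before writing that selection enriched it.

Either way, I'll introduce each candidate, shared or not, by itself into the sequence-verified gene and compare growth on cellobiose with the parent's. Background can have effects of its own, so an unshared candidate that fails gets a second test on top of the shared change. I'll keep whichever mutations outgrow their matching parent.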